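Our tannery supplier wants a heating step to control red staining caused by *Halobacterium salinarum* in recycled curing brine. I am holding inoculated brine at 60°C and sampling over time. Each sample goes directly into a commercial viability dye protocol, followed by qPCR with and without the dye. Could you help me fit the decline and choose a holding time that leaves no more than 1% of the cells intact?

A curve fitted now could show a false heat-resistant tail and lead you to overheat the brine. In concentrated salt, propidium monoazide (PMA) leaves a few percent or more of the dead-cell signal, which already exceeds your limit.

Lower that background before fitting. Collect new samples into 2 M NaCl, 25 mM KCl and 15% sucrose by pelleting and gentle resuspension. Sucrose protects the survivors while 5 mM EDTA, applied for 10 minutes, breaks up their S-layer. Treat one of two equal portions with 50 µM PMA, hold both in darkness for 10 minutes, and illuminate on ice at 470 nm for 40 minutes. Lyse in water and amplify around 580 bp.

Expect a background under 0.1%. Dropping EDTA raises it to around 2%, and a 100 bp target raises it above 10%.

With ΔCt defined as the delay caused by PMA, plot 2^−(heated ΔCt − unheated ΔCt) against time and find where it falls below 0.01. Check that region with mixtures containing 99% and 99.9% killed cells. Confirm the holding time by plating before spheroplasting, because injured survivors might rupture during preparation.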